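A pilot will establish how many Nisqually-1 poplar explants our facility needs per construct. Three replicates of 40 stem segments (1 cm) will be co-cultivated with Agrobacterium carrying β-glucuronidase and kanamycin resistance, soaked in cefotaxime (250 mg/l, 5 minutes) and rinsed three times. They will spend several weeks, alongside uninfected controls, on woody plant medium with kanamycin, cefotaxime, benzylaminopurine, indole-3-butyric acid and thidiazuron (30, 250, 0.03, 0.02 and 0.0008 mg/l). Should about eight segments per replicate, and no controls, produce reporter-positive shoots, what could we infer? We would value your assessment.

Let's follow a cell at the cut end of a segment. It is wounded, receives T-DNA, meets cefotaxime for five minutes and is rinsed. It then spends weeks dividing and organizing a shoot while kanamycin suppresses its untransformed neighbours.

Could cefotaxime hold it back? The soak is brief, and although the later exposure is long, 250 mg/l is an ordinary dose that poplar generally tolerates. Eight responding segments out of 40 also argues against severe inhibition. Any modest penalty will apply to our production runs too, so it already belongs in the number we want.

Could the shoots be false positives? Surviving bacteria can express an intronless GUS gene, but are unlikely to stain new shoot tissue throughout after weeks on cefotaxime. The barren controls also support effective selection.

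We can therefore infer that about 20% of segments yield reporter-positive shoots under this protocol, with 24 of 120 giving a rough 95% interval of 14–28%. That means five explants per independent candidate line on average, counting one line per segment. For ten candidates from a comparable construct, we would expect to need 50 segments and would start about 75–80, adding more to cover rooting losses and line confirmation.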